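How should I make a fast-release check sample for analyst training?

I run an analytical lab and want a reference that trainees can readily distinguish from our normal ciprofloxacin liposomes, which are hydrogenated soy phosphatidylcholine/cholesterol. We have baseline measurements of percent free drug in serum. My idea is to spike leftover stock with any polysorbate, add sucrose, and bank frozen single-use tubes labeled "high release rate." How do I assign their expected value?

Best answer: You will need two values and a different label. Once frozen, the encapsulated ciprofloxacin forms crystals and comes out at something like half its usual pace. Surfactant mostly spills part of the load during freeze-thaw, so your tubes would really be high-burst references.

The polysorbates are not interchangeable either. Polysorbate 80 gives lipid clumps on thawing, sugar notwithstanding, whereas polysorbate 20 is compatible, as is Brij 30.

For a burst near one third, combine 12.5 mg/mL drug, 90 mg/mL sucrose and 0.2% polysorbate 20 as final concentrations. Wait thirty minutes, then freeze 1 mL portions in liquid nitrogen. Have trainees thaw at room temperature, vortex and start straight away.

Assign the initial free percentage, R0, as your first value. Use the thirty-minute percentage, R30, to calculate the second: 100 × (R30 − R0)/(100 − R0). Reproducibility is not well established, so set limits from your own replicate thaws and exclude tubes with deposits or increasing cloudiness.

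For a true high-rate reference, prepare unfrozen liposomes with 0.2–0.4% polysorbate 20 in hypotonic medium.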